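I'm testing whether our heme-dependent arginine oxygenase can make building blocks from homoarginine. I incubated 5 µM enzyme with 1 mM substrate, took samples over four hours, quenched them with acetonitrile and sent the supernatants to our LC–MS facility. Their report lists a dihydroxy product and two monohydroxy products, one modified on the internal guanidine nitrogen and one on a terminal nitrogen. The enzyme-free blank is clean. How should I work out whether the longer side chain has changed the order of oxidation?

The customary approach is to treat both monohydroxy compounds as intermediates and compare their formation rates, but that assumes the enzyme made both. Dihydroxyarginine can revert to monohydroxy forms unaided, and your analogue may do likewise. Loss of the first hydroxyl would mimic a second route. Your blank cannot test this, since it never held the dihydroxy compound.

Here is what I would do, with the third step mattering most.

1. Book instrument time and repeat the reaction, including points in the first few minutes. Quench, remove protein and inject promptly, with the same delay for every sample.
2. Establish a diagnostic MS/MS fragment for each isomer using standards, because the two may coelute. Calibrate the responses of all three products.
3. Hold those same supernatants at room temperature and rerun them after a few hours, one day and one week. Include an internal standard from the outset to correct for evaporation and drift.
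4. Compare each rerun with its fresh measurement. An isomer that increases as the dihydroxy product declines has a source other than the enzyme.
5. Ask whether that source is fast enough to matter. Fit the dihydroxy concentration to D(t) = D₀exp(−kt), and find each isomer's yield, f, by dividing its gain by the loss of D. Its expected breakdown contribution is about f·k·∫D dt, where the integral is the area under the dihydroxy curve through incubation and handling. A clear surplus in fresh samples points to another route.
6. Offer each monohydroxy isomer to the enzyme. A true intermediate should be converted onward, while a breakdown product should lag behind the dihydroxy compound in your early samples.

The precedent is a correlation from a single enzyme acting on arginine, and decay may run differently before the quench, so treat the calculation as approximate. If breakdown accounts for one isomer, connect it to the dihydroxy product with a dashed arrow. If the dihydroxy product proves stable under both assay and handling conditions, compare the initial rates as usual.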